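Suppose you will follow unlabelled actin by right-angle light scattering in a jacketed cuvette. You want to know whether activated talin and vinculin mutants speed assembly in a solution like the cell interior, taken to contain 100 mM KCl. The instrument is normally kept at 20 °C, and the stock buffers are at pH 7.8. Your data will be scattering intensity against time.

Scattering rises as filaments form, and the rate of formation depends on the proteins and on the whole solution. Define the stimulation as S = (maximum slope with both proteins) / (maximum slope of actin alone). S is then a function of salt, temperature and pH.

A KCl titration samples that function at one temperature and one pH. Extending it to the cell assumes that those two make no difference, and for this pair they do. In pyrene assays, nucleation vanishes by 75 mM KCl at 20 °C and pH 7.8, while stimulation is strong in 100 mM at 37 °C and pH 7.0.

It follows that S must be measured with all three set together. Hold the cuvette at 37 °C and use 5 mM Tris, 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Set pH 7.0 at 37 °C, since Tris shifts downward with warming.

The denominator changes too, because actin alone is faster there. Each condition thus needs its own actin-only trace, plus each protein singly to show whether the effect takes both.

An S near one could also mean faulty protein. Hence you need a control in 25 mM KCl at 20 °C and pH 7.8. If that also fails, inspect the preparation and its activation.

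An S well above one has several possible sources. Scattering also responds to bundling, and the recovery is known from pyrene fluorescence, so check your signal against that readout. Count filaments by TIRF before attributing it to nucleation, and measure barbed-end capping separately, as it persists at this salt level. A claim about cells also requires a repeat with profilin, which greatly weakens the stimulation without eliminating it.

Continue in the warm buffer if stimulation holds there. If it appears only in the control, report it as detected only in low salt.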